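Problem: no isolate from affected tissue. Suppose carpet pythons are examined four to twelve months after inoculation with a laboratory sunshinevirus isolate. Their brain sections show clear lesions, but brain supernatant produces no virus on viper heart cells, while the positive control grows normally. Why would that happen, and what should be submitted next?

This is the expected pattern in months-long infection. The brain carries the most consistent damage and still fails in routine culture, even when other specimens from the animal yield virus.

The reason is unknown. Immune responses might cause part of the injury, leaving little virus in the lesions, or virus might persist there in a way this culture method misses. The next steps are the same under either explanation.

1. Change the necropsy specimen to liver and kidney, pooled or separate. These often yield virus in inoculated pythons, although a negative result cannot rule out infection.
2. From surviving snakes, collect an oral-cloacal swab every week into 3 mL of sterile phosphate-buffered saline. Select high-load samples by qPCR, filter at 0.45 µm and culture. Such swabs yield virus within roughly the first eight months.
3. Always swab cage mates infected by contact, because their liver and kidney can fail too.

Report the brain as culture-negative without calling it virus-free. Send what remains for qPCR and viral staining, and put liver and kidney on the cells.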